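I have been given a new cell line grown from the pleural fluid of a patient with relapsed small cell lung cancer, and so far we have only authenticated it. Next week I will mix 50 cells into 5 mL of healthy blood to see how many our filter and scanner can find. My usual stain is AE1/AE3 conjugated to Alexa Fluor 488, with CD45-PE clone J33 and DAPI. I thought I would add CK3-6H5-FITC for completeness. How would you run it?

I would use those cytokeratin clones unlabelled. Your line may make very little cytokeratin, in which case adding another conjugate could still leave roughly 90% of cells too faint to score.

Give the fixed, permeabilised cells 30 minutes with the primaries, wash three times, then give them 20 minutes with Alexa Fluor 488 anti-mouse IgG1, CD45-PE and DAPI. Wash again and scan. Each primary now carries several fluorescent antibodies, supplying the missing brightness. Use CD45 clone 5B1, which is IgG2a, because J33 is IgG1 and would turn your leukocytes green.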